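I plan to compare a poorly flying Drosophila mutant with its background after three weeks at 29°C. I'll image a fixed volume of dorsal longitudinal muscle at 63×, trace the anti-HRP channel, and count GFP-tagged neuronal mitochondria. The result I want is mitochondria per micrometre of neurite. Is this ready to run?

Best answer. Tracing outlines in a failing system can be risky, because a visible remnant may be mistaken for a working whole. Stored algae, similarly, can keep a healthy-looking fluorescence ratio without measurable photosynthetic electron transport.

In aging mutants like yours, arbors often hold their length or grow while boutons lose Synapsin and dPak, so length would overstate synaptic health. But that error needs length to stand in for something else. Yours is simply a denominator, and a micrometre of neurite counts whether or not it bears synapses.

Go ahead. Trace HRP in your fixed volume, count the mitochondria within the traced neurites, and divide the count by the length.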